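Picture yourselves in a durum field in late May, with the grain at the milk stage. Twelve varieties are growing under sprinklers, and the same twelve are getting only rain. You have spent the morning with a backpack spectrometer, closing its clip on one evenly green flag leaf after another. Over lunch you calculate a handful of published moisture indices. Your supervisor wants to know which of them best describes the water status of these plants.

Before you pick whichever separates the treatments best, turn a leaf over and scan it again. Which side should look wetter? You may vote for the top, with its water-filled bulliform cells, and at 1400 and 1900 nm you would be right. But the bottom usually reflects more in the near infrared and less around 1600 nm, so an index contrasting those regions votes for the bottom. Water is only a moderate absorber at 1600 nm, which probably lets structure and composition show through.

One leaf cannot have two bulk water contents. That disagreement is bias, and it can rival your sprinkler effect.

So spend the afternoon collecting both sides of each leaf in both regimes. Test every index for side, regime and their interaction, keeping the pairs linked. Also fit the PROSPECT leaf model, whose equivalent water thickness seems unaffected by side. Choose a measure that detects regime alone, or commit to one side. These directions are not established for every species or growth stage, so check yours, and dry and weigh some leaves too.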